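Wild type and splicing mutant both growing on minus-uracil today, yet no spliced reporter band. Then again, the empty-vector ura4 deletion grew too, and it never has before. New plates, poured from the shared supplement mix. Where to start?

Start with the plates. An empty-vector ura4 deletion should not grow without uracil, and its doing so on a new batch strongly suggests that uracil got in, probably through the shared supplement mix. That would also explain growth without a spliced reporter, so today's plates say nothing about splicing yet.

Streak the deletion control from frozen stock, today's growing control and a known Ura+ strain on the suspect batch and on an old batch that worked. If none is left, pour minimal plates with only the required supplements from separate stocks. Use a light inoculum and read after two to three days at the usual temperature. Meanwhile, check the mix label and the base medium, since a complete supplement, the wrong dropout or yeast extract would each supply uracil.

If the frozen control grows only on the suspect batch, discard those plates and remake them with fresh supplements. If today's control grows on good plates while the frozen one does not, the working culture is contaminated or mixed up, so restart from single colonies from the freezer. If both grow on good plates, check the deletion by PCR and confirm that the empty vector does not carry ura4 or URA3, which also complements. Faint growth confined to heavy patches may just be carryover, which washing and diluting the cells will remove.

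The missing band needs its own check if wild type normally shows one. Cells grown without effective selection may have lost the reporter plasmid, so regrow with selection for its marker. Assuming this is RT-PCR, run a previously good sample and a housekeeping primer pair alongside. No housekeeping product points to the RNA or RT, housekeeping product alone points to the reporter or its primers, and an unspliced band alone calls for a no-RT control. If wild type has never shown the band but grows on good plates, the reporter may splice enough for growth and too little for a gel, so try exon-junction qPCR or a more efficiently spliced reporter.

Label the shared mix as suspect now and warn anyone else who has poured from it.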